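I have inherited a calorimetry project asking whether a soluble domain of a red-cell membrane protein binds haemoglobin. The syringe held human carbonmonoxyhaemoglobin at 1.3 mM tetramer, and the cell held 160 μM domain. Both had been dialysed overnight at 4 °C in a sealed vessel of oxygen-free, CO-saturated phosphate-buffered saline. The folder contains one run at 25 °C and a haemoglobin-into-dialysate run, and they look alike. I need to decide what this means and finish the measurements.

The concentration and the overnight dialysis make me pause. When oxyhaemoglobin spends a night above roughly 1 mM tetramer with no reductant, a real interaction can disappear. The likely explanation is that bound oxygen leaves as superoxide, which yields peroxide, and these damage the binding surfaces.

That chemistry needs oxygen, though. These haems carried carbon monoxide, and the vessel was sealed and oxygen-free. I have no reason to repeat the dialysis with β-mercaptoethanol, so I will work through this as I would any negative titration.

First, I will confirm both concentrations, making sure that 1.3 mM really refers to tetramer, which is 5.2 mM haem. I will also check that the blank used the same dialysate and injection schedule as the experiment.

Next, I will integrate both runs and subtract the blank injection by injection. Liganded haemoglobin partly splits into dimers on dilution, and the resulting heat changes as protein accumulates in the cell. Subtracting a constant could leave a curve that I might mistake for binding.

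If nothing remains, I will prepare samples the same way and repeat both runs at 15 °C, using 2 μL injections. An interaction with almost no enthalpy at 25 °C will usually show some at a different temperature. Should a curve appear, I will fit it, remembering that one domain per αβ dimer corresponds to 0.5 tetramers per domain.

Finally, I will do a pull-down, or use NMR if labelled domain is available. Weak binding can hide beneath the heat of haemoglobin dissociation, so I want an assay that does not rely on heat.

If all of these are negative, I will write that the domain shows no detectable binding to carbonmonoxyhaemoglobin under our conditions, and I will leave the preparation protocol as it is.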